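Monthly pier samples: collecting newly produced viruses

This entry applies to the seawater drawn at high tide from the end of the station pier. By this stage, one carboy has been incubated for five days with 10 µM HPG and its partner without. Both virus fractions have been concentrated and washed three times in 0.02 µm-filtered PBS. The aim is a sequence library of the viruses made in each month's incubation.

1. Sparge all solutions with argon. Removing oxygen maintains catalytic Cu(I) and should restrict DNA damage.
2. Prepare fresh 250 µL reactions containing sample, CuSO₄ (0.5 mM), THPTA (2.5 mM), aminoguanidine (25 mM), sodium ascorbate (25 mM) and AF647-picolyl-azide (0.1 µM). Keep the dye this low, since dilution probably curbs nonspecific binding.
3. **Allow six hours**, tightly capped with minimal headspace, in darkness at room temperature. Virions lie close to the sorter's detection limit, and 30 minutes can leave them hidden. These conditions can give stronger signal with less background.
4. Wash on 100 kDa filters to remove reagents, then stain DNA with SYBR Gold. Store at 4 °C and sort within 12 hours.
5. Gate on AF647 and side scatter using the no-HPG sample, also reacted for six hours, because it reveals background and overlapping chlorophyll.
6. Release DNA with liquid nitrogen and alkaline lysis. Yields are tiny, so use multiple displacement amplification.

The duration has not been optimized. For unfamiliar water, compare it with 30 minutes, including controls, at unchanged instrument settings.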